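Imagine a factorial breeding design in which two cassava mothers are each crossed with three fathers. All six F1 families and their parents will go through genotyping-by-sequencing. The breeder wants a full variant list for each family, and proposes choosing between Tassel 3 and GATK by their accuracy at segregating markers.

That overlooks sites inferred to be monomorphic. There, within a cassava family, Tassel at quality 99 can produce thirtyfold more false SNPs than GATK at 20. Check each family separately.

Discard fixed non-reference sites. Where heterozygosity is below 0.2, errors are minor-allele calls, and above 0.8 they are homozygous offspring. Between those limits, they are minor-allele homozygotes when minor allele frequency is at most 0.37, and otherwise homozygous parents. These rules still await comparison with independent genotypes. Tune quality cutoffs to equalise calls in the middle classes, then choose on all four tallies.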